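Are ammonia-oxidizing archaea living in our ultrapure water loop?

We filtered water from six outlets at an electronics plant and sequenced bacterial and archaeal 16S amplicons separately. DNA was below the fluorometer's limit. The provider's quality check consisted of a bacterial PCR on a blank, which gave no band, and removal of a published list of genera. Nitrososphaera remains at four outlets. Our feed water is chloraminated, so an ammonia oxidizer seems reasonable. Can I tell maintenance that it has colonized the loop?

Hold off, because neither quality check could have caught stray archaeal DNA. Extraction blanks can yield archaea, methanogens included, and published lists overlook them because they were compiled mainly from bacterial data. Whether Nitrososphaera occurs in your workflow's background is something only your own controls can show. An ammonia supply does not answer that.

1. Ask the provider to amplify the saved blank with the archaeal primers and sequence it, band or no band. This is the most useful immediate step. If it was discarded, unused reagents from the same lots are a partial substitute.

2. Resample with unused filters handled at the outlets, any equipment rinse water, extraction blanks, and no-template reactions. Sequence everything with both primer sets.

3. Compare exact Nitrososphaera variants before any deletion, noting read counts and how often each occurs. Sharing with extraction or PCR blanks suggests a laboratory source. Sharing only with outlet blanks suggests entry during collection.

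4. Check whether a positive blank sat beside, or was sequenced with, a sample rich in that variant. Droplets and misassigned barcodes can make a true inhabitant appear in a control. Review the discarded genera as well, because reads less than about 97% identical to references may be wrongly labeled inhabitants.

5. Get a second opinion from SourceTracker, with your controls as sources, and from an independent extraction. An "unknown" assignment does not prove that a sequence came from the loop.

6. Tell maintenance it is a probable resident if it recurs in water and stays out of suitable controls. Call it a possible contaminant of the analysis if controls carry comparable amounts. Until then, say that it was detected and its source is unconfirmed.

Avoid substituting a percentage threshold for these checks, since none is established. Removing a fraction f of reads scales the rest by 1/(1 − f), so discarding three quarters turns 2% into 8%.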